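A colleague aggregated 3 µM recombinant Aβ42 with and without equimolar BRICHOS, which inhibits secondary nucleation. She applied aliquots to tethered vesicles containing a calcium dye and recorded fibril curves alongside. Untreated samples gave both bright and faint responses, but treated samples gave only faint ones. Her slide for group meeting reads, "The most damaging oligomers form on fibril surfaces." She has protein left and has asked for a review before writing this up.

The slide may credit the wrong population to fibril surfaces. BRICHOS can neutralise oligomers after they form, so the bright responses could be silenced primary products while the faint survivors are the true secondary products. Blocking surfaces should leave primary production intact, which makes total disappearance a warning. Adding "probably" would not repair the inference. For now, she can say that the bright activity was abolished and its origin is unresolved.

To resolve it, she should do the following.

1. Collect aliquots from early lag to plateau at several monomer concentrations, comparing inhibited reactions at their own half-times.

2. Build normalised histograms A and B from times when each population dominates. Fit every sample as H(n,t) = a(t)A(n) + b(t)B(n), where n is ions per event and a and b are event counts. Inspect the residuals, and check that the shapes persist when dilution leaves only 10–20% of vesicles responding.

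3. Compare each count with fibril mass M. Fit all concentrations together to dO/dt = k₁m^p + k₂m^q·M − k₃O, where O is oligomer abundance, m is free monomer, and p and q are reaction orders. The terms describe primary formation, secondary formation and loss. Constrain m and M with the fibril curves. An early rise that a secondary-dominated fit underpredicts points to primary formation.

4. Add about 2% seeds and verify that the lag largely vanishes. Secondary products should dominate, with primary products scarce.

5. Repeat with a chemically unrelated secondary-nucleation inhibitor, which should spare a primary population.

6. Add BRICHOS to preformed aggregates containing both populations and count each. Suppression here indicates neutralisation, though it proves neither binding nor disassembly.

Steps 3 to 5 carry the assignment and must agree. Even then, minor contributions from other routes remain possible, and the assay misses inactive oligomers.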